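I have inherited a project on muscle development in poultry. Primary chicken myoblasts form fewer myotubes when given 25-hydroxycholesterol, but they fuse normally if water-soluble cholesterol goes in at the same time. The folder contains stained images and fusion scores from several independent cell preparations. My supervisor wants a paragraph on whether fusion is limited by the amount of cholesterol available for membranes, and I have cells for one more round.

I should spend that round measuring SREBP-2 target genes in the cultures that receive both sterols. The membrane explanation assumes that the oxysterol is still holding synthesis down in those dishes. Yet added cholesterol can bring the repressed genes back, in which case normal fusion might simply mean that the inhibitor has stopped working. This can happen in human T cells, for unknown reasons. Whether chicken muscle does the same is something I must check directly.

I will split each preparation into vehicle, oxysterol, cholesterol and both, scoring fusion and collecting RNA in parallel. I need chicken primers for LDLR, HMGCS1, FDFT1 and DHCR7. Expression is 2^(−ΔCt), with ΔCt being target minus reference Ct, divided by that preparation's vehicle result.

Normal fusion with persistently low transcripts would make bypass likely, although claiming depletion would still take a cholesterol assay. If both recover, extra cholesterol, renewed synthesis and neutralised oxysterol all remain possible. My paragraph would then say that cholesterol counteracted the treatment and fusion followed pathway expression, leaving a role for intermediates open.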